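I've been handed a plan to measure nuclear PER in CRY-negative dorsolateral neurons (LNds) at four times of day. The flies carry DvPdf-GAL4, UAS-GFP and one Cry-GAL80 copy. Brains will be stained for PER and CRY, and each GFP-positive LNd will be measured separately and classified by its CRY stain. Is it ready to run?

This stock relies on a transgene covering a whole class, and missed cells can contaminate the remainder. That happens when an αSMA reporter, probably lagging, leaves activated heart fibroblasts in the negative fraction. I should expect misses too: with this driver, one Cry-GAL80 copy leaves the PDF-positive small ventrolateral neurons green although they contain CRY.

But to bias my answer, those cells would have to enter my measurements. They sit in a separate, ventral cluster, and I'm measuring individual dorsolateral nuclei. The driver's one CRY-positive LNd does lose GFP with this GAL80, so it stays out of my sample even at times when light has weakened the CRY stain. I'll run the plan as written, with the same stock.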